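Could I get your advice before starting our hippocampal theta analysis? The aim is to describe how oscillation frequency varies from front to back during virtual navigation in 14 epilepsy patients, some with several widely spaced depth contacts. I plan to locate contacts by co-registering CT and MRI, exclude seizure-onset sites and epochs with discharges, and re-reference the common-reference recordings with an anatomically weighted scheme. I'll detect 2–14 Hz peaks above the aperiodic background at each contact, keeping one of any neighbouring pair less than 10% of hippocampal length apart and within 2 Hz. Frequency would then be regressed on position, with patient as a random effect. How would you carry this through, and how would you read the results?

A depth contact records nearby synaptic currents, plus weaker fields from farther away and whatever is on the reference. Re-referencing suppresses the widely shared part, leaving a signal weighted towards local tissue. Passive spread changes a rhythm's amplitude with distance, but does not change its frequency.

So could several contacts simply be hearing one source? Close neighbours could, but your rule removes similar peaks within roughly 4–5 mm of each other. Widely spaced contacts should share much less after re-referencing. And one source reaching them all would give the same frequency everywhere, tending to flatten a slope. I don't see volume conduction as a reason to change this design.

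I would express position as a fraction of each hippocampus's length, from 0 at the front to 1 at the back, and estimate spectra from clean navigation epochs. Windows of about four seconds give 0.25 Hz resolution. Choose which duplicate to keep by a fixed rule, such as greater height above background. Decide beforehand how to handle contacts with several peaks, either by taking the dominant one or by modelling slow and fast bands separately.

Then fit your mixed model, splitting position into each patient's mean and each contact's deviation from that mean. The deviation term makes good use of your patients with widely spaced contacts, because it estimates the trend within individuals. Add random slopes if the data support them, plot each patient's points, and report the change in hertz across the sampled length with its confidence interval.

A positive slope, consistent across patients, would mean that oscillations are faster posteriorly, and a negative one that they are faster anteriorly. A narrow interval around zero would indicate little linear change, while a wide one would leave the question open. I would go ahead as planned.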